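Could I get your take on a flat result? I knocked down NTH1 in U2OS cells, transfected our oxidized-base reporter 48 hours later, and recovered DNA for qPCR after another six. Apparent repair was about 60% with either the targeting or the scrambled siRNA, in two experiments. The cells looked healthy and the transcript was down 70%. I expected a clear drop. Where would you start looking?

I would start with a western blot for NTH1 at the time of reporter transfection. A 70% drop in transcript can leave enough enzyme to repair a reporter within six hours. These are the possibilities, in the order I would rank them:

1. Too much protein remains. If the blot shows more than roughly 20% of control, try 72 hours, a second transfection or another siRNA.
2. Repair has already plateaued. Sample at 0.5, 1, 2 and 6 hours, since a slower rate may only show early.
3. Much of the 60% is assay background. Polymerase bypass or amplification of the undamaged strand can mimic repair, and an intact complement alone can give about 50%. Measure reporter that has never seen cells. If it reads high, make detection strand specific and cut remaining lesions with Endonuclease III before qPCR. For thymine glycol, you can also try non-proofreading Taq with a primer that covers the lesion and ends one nucleotide past it, which tends to extend poorly on unrepaired DNA.
4. Another enzyme does the work. NEIL1 can cover for NTH1 on thymine glycol, so try a double knockdown. If your lesion is 8-oxoG, target OGG1 instead and use Fpg for the digestion.

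Run the untransfected reporter while the blot is under way, since it takes only an afternoon and tells you whether you are measuring repair at all. If background is low, protein is depleted and early time points still match, move to an NTH1 knockout, with and without NEIL1 knockdown.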